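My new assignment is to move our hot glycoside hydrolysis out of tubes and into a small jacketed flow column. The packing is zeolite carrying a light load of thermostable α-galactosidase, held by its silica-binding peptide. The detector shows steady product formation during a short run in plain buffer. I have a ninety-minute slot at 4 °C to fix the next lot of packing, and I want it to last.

Anything that detaches will be swept downstream, so I need the enzymes linked to one another. Gentle 0.5% glutaraldehyde could leave nearly every second molecule removable after such a short, chilly reaction. I will instead tumble the packing in 10% at pH 6, using 20 µL per milligram, then wash it.

That strength is unproven for my column. Before packing, I will expose treated and untreated portions to 1 M betaine, pH 6, which dislodges the peptide where buffer cannot. Only the untreated portion should shed activity, and the treated solid should still work.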